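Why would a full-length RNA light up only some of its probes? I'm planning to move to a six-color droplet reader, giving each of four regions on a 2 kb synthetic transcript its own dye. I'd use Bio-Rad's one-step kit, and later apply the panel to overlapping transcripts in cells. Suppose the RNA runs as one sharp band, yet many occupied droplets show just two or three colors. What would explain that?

Four-region assays with that kit can miss regions that are present, so whole molecules get scored as pieces. This is known from practical experience, but the cause is untested. Reverse transcription may be incomplete inside droplets, or the mix may handle competing PCRs badly. With separate dyes, you still have four reactions in each droplet.

For your panel, copy the RNA in a tube with SuperScript IV and a single gene-specific primer beyond the last region, then partition in ddPCR Multiplex Supermix. This distinguishes overlapping forms of one transcript family in liver samples. Avoid random hexamers, which can put neighboring regions on separate cDNAs.

Experience varies among laboratories, so test it on your synthetic transcript. Run replicates well below 20% positive droplets, include a control without reverse transcriptase, and compare the Poisson-corrected intact fraction with electrophoresis. A large shortfall won't tell you the mechanism. Recheck the RNA, since a sharp band can hide damaged ends, then alter priming or workflow and retest. Take the version that agrees with electrophoresis into cells.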